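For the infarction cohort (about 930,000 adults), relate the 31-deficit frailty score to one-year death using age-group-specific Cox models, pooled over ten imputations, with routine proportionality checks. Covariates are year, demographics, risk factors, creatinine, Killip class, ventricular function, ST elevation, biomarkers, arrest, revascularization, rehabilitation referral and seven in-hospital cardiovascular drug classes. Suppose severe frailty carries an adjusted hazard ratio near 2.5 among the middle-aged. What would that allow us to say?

Let's start with the overlap among covariates. Killip class, ventricular function and biomarkers travel together, as do the drugs, so their individual coefficients could be hard to separate. But frailty's coefficient suffers only to the extent that those variables predict frailty itself. They would have to do so almost perfectly, which is implausible for a score spanning 31 deficits. Even doubling the variance would widen the log-scale interval by only about 40%, and in a cohort this large we would still have good precision.

Next we should look at timing. Revascularization, drugs and rehabilitation referral come after frailty and may carry part of its effect. Referral also partly marks survival to discharge. Adjusting for these could shift the estimate appreciably, probably downward, so it matters if we want frailty's total effect. It is unlikely to manufacture an association as large as 2.5.

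So we can say that, among middle-aged infarction patients, severe frailty is associated with about two and a half times the hazard of death over the following year, compared with fit patients with similar recorded characteristics and care, provided the proportionality checks hold. Frailty therefore carries substantial prognostic information beyond those covariates. The figure is not a ratio of one-year risks, nor the benefit we would gain by treating frailty.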